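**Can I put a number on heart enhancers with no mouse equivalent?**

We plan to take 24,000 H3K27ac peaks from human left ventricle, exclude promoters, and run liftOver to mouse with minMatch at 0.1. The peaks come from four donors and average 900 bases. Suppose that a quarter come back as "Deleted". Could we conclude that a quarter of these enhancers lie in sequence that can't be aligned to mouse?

**Best answer**

Most people would ask whether your threshold is too strict, but 0.1 is already permissive.

Look instead at how the group is defined: its members are whatever a single search fails to find. A search that takes shortcuts and filters its matches discards some real ones. When failure is read as absence, those omissions get counted along with the things that really aren't there.

Your search was done by the pipeline that built the chains, with its own rules for anchoring and filtering. "Deleted" only means that those chains lack the region, and a pipeline with other rules will align some of it. Your quarter would therefore be too high, and you would be describing enhancers with alignable mouse sequence as having none. The excess could be around half, but the evidence for that size is thin, so don't just divide by two.

Call a peak non-alignable only when both the chains and an independently built multispecies alignment fail. Query all the peaks against Ensembl's mammalian EPO, on matching assemblies, and accept any with at least one base opposite a mouse base rather than a gap. Check that shared placements agree, and inspect flanking gene order for some rescued peaks, since combining sources also collects false alignments. Report the remainder as "not alignable by either method". If you can only run liftOver, write "not mapped by liftOver" and call the percentage a probable overestimate.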